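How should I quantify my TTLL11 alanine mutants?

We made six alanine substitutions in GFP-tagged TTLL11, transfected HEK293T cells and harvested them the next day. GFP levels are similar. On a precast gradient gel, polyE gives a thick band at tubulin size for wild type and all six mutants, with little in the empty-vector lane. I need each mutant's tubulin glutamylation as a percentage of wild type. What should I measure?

That thick band forms when several glutamylated proteins run together. Besides α- and β-tubulin, TTLL11 modifies an unidentified protein that migrates between them. Mutants that bind microtubules poorly still modify it, so measuring everything overstates their tubulin activity, even after empty-vector subtraction.

Rerun a load within the linear range on a 10% gel containing 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% tubulin-separating SDS, such as Sigma L5750. Above all, locate α and β with subunit antibodies, ideally in a second channel. Don't assume that the next band below α is β. Give each of the three bands its own box, and run longer if they touch.

Use β as your readout, because α is mostly tyrosinated and poorly modified. With R equal to β polyE over total tubulin, your percentage is 100 × (R_mutant − R_empty)/(R_wild-type − R_empty). List the middle band separately.

This band is known only from qualitative overexpression blots, so add binding-defective I594W and inactive E441G as checks. I594W should keep the middle band while losing tubulin signal, and E441G should resemble empty vector.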